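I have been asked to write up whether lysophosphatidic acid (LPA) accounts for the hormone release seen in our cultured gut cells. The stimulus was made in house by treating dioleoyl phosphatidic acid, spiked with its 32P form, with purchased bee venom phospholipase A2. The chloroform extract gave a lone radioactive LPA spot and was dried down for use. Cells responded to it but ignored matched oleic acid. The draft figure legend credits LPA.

First I need to stain that extract for neutral lipids. I will run it in hexane/diethyl ether/acetic acid (60:40:1) beside monoolein, diolein and oleic acid, then spray with primuline. A phospholipid solvent would pile these together at the front.

My reason is that the venom enzyme can bring along an activity, presumably a phosphatase, that converts some LPA to monoolein. The label washes into the water while monoolein stays in the chloroform. Our cells may therefore have received a lipid that neither the film nor the oleic acid control accounts for. The evidence for this is only qualitative, so I have to examine our own batch.

If monoolein shows up, I will isolate LPA by preparative TLC, restain it and measure it by phosphate assay. Then I will repeat the stimulation with purified LPA, monoolein, oleic acid and vehicle separately.

If monoolein is negligible, and a repeat digest frees essentially no phosphate beyond an enzyme-free blank, the existing control is adequate. Meanwhile, the legend should say "crude LPA".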